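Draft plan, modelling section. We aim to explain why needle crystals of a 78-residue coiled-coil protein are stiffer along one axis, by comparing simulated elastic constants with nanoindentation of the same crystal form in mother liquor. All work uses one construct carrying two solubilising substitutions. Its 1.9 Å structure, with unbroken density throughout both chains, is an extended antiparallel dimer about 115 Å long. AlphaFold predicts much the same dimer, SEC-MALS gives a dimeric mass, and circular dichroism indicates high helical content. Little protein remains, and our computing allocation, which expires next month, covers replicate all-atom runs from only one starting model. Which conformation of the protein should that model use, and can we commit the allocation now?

The quantity to be explained is the directional stiffness of a particular crystal, so the model needs to represent the molecules as they sit in that lattice. There is a 1.9 Å structure of the same construct, and the indentation uses the same crystal form. That is a very direct match between model and measurement.

Could the extended dimer be misleading? A long antiparallel coiled coil can be a domain-swapped version of a shorter hairpin. However, unbroken density through both chains leaves little room for a mistraced turn, and SEC-MALS supports a dimer in solution. AlphaFold agrees, although I give that less weight, and circular dichroism alone could not distinguish the folds. Even if some hairpin existed in solution, it would not be what the indenter presses on.

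The two substitutions might make the protein differ from wild type, but they are present in every experiment, so they simply belong in the model. Cryocooling, if used, may have tightened the cell slightly, which I would expect to affect absolute stiffness more than the identity of the stiff axis. Neither point justifies spending the remaining protein on further conformational tests.

What matters more is how load passes between dimers. An isolated molecule in water would give the mechanics of a rod, whereas crystal elastic constants also depend on packing contacts and solvent channels. Indentation in mother liquor makes a hydrated periodic lattice the appropriate comparison, although the wrong amount of water would distort it.

I would commit the allocation now, using the extended antiparallel dimer as crystallised, with both substitutions, expanded by crystal symmetry into a periodic supercell and solvated to approximate the mother liquor. My only check, during ordinary equilibration, would be that the cell dimensions stay close to the measured values before the replicates are strained. I am very confident that this is the right starting conformation, though less sure that the absolute moduli will match, since simulated deformation is much faster than indentation.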